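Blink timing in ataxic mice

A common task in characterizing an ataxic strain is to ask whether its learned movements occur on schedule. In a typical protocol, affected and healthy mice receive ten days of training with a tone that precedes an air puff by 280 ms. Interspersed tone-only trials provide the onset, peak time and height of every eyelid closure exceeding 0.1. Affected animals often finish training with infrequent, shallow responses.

Begin by graphing closure height against latency for each strain. Low points strewn across the time axis suggest chance lid movements. The less an animal has learned, the more these influence its averages, imitating faulty onset and peak timing.

The principal analysis of each latency should therefore include every trial's height, without centering by animal or strain:

`latency ~ strain + height + factor(day) + (1|mouse) + (1|mouse:day)`

The strain term now compares equally large closures, provided the strains share a range of heights. Report the unadjusted difference beside it, since ataxia may alter height and timing together.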